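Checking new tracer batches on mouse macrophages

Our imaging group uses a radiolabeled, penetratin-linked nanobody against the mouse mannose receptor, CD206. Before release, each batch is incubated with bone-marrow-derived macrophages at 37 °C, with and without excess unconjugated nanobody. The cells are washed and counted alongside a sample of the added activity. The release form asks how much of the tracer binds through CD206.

1. Test wild-type and CD206-knockout macrophages under identical conditions, each with and without blocker. Unconjugated nanobody may displace conjugate even where CD206 is absent.
2. Calculate unblocked minus blocked binding for each genotype. The wild-type decrease alone can include displaced background, so it is not a guaranteed minimum.
3. Report the wild-type decrease minus the knockout decrease, which discounts that background.
4. Record both decreases, because this correction is unvalidated and its evidence is thin. If knockouts show no decrease, ordinary subtraction suffices. Without negative cells, write only "blockable."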